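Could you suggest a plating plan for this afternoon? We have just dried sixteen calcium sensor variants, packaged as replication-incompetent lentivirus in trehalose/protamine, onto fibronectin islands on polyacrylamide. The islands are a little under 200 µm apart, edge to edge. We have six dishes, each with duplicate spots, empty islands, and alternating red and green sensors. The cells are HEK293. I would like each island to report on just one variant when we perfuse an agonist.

Dried vector appears to remain largely on its printed spot under still medium, where it transduces the cells that settle on it. Your best protection for island identity is therefore to move as little liquid as possible during plating. The customary rinses, one before adding cells and one after attachment, can each increase mixing between islands, possibly by carrying vector or loosely attached cells next door.

Here is what I would do.

1. Put the dishes on ice and use all six today. Frozen spares would transduce substantially less well.
2. Suspend enough cells in complete medium to give about 40% confluence, and pipette them gently onto the dry, unrinsed surface.
3. Let each dish stand untouched for 30 minutes at room temperature.
4. Carry it smoothly to the incubator, at 37 °C and 5% CO₂, with the original medium still on it. Leave the floating cells alone, because the polyacrylamide prevents growth between islands.
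5. Record on day two or three, when the array will tolerate your perfusion. By day four the cells pile into easily detached mounds.
6. On the empty islands, divide the number of fluorescent cells by the total cell count to estimate contamination. Look also for red cells on green islands and the reverse.
7. Check that the cells of each island respond together. An occasional cell will relocate anyway, so give less weight to pixels whose time course disagrees with their island's before you average.

The case against rinsing rests on limited, qualitative experience, and neither its mechanism nor the size of the penalty is established. If your empty islands light up, review pipetting, dish handling and overgrowth first. You can test a rinse on a few dishes from this print run, but keep it only if they come out cleaner than the unrinsed ones.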